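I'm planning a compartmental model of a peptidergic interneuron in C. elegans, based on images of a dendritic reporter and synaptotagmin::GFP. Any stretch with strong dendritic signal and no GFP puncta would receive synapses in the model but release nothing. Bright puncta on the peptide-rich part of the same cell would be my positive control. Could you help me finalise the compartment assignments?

That control cannot validate a blank stretch. In larval fly CCAP neurons, midline arbors with your "input" pattern make clear-vesicle output synapses, which synaptotagmin::GFP misses, perhaps by favouring peptide vesicles. Your worm cell may or may not behave similarly.

Express synaptobrevin::GFP and synaptotagmin::GFP separately, stain both identically for GFP and peptide, and compare each disputed stretch with a peptide-rich one. Peptide-free stretches labelled only by synaptobrevin are candidate outputs to confirm by electron microscopy. Even synaptobrevin labels those fly arbors incompletely, so where both reporters are blank, record output as undetected and run the model with and without release.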